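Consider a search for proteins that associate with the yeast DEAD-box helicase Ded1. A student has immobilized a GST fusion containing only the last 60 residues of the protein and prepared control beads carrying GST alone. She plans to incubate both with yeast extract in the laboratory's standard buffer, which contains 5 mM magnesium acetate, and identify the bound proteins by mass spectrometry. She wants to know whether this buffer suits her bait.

A hasty answer would wrongly assume that this bait releases partners as it consumes ATP. That problem arises with an intact helicase core, for which one tries stalling wild-type protein at lysis with 1 mM EDTA and no added magnesium or ATP, alongside a sample containing magnesium and nucleotide. Here, however, the bait is only a 60-residue tail. It lacks the domains that bind and hydrolyze ATP, so it has no cycle to stall. The student should keep her standard buffer, run the pull-down, and look for enrichment over GST alone.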